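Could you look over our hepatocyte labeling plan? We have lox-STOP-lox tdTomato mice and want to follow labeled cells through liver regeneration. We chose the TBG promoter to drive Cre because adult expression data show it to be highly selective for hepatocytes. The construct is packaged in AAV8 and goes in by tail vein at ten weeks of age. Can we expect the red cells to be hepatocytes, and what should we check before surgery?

Yes, expect labeling to be essentially confined to hepatocytes.

Adult expression misleads when an animal carries Cre from conception. Tnfrsf17, for example, is limited to antibody-secreting cells in adults, yet it is transcribed briefly in 4- to 8-cell embryos, and its constitutive Cre marks the whole mouse. A direct reporter examined in adults gives no hint of this. For an inherited driver, I would therefore review each stage from oocyte through early post-implantation.

Your Cre first enters the animal at ten weeks. Whatever that promoter might do in an embryo, these embryos had no Cre to express, so adult promoter activity and the vector's tropism are the right basis for your prediction.

Go ahead with an ordinary pilot. Inject a few reporter mice, and give littermates a matched vector without Cre. After about two weeks, stain liver sections for HNF4α to identify hepatocytes and CK19 to identify bile ducts. Score both the fraction of hepatocytes that are red and the fraction of red cells that are hepatocytes. Choose the lowest dose that gives the coverage you need, then schedule surgery.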